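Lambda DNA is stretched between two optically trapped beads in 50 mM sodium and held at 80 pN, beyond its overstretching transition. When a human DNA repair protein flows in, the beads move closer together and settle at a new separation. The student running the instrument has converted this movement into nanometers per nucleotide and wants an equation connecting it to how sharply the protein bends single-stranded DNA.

Let x(F) be the extension per nucleotide of one bare strand. A tether with n equally loaded strands has extension x(F/n). Melting usually leaves the complement attached but slack, so n = 1. Complete bridging by protein makes n = 2. The resulting shortening is x(80) − x(40) ≈ 0.60 − 0.55 = 0.05 nm/nt, and no bending entered the derivation.

Compare the measurement with this value first. Agreement suggests bridging without proving it, and less may mean partial bridging. Then repeat with the complement removed, matching force, buffer and occupancy. Only shortening that survives can be interpreted as bending.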